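Beyond a certain intensity, a processing step can begin to defeat its purpose. A cryogenic mill, for example, pulverises dried root with a magnetically driven rod. Its highest rate can leave larger particles than an intermediate one, possibly because the field reverses in mid-stroke. Extra grinding time does not make up the difference.

Sonication behaves similarly when bacteria are opened to harvest their protein-making machinery. Some energy is essential, but an excess gives a weaker extract, perhaps by freeing nucleic acids and debris that interfere. Further incubation and centrifugation can recover some activity.

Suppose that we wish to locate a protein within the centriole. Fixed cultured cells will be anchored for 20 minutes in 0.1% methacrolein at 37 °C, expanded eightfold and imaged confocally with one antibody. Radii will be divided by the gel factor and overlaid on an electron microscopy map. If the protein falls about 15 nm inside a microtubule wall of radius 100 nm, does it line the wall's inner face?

The overlay presumes that the specimen tolerates a comfortably long treatment, yet duration can overshoot just as milling rate and sonic energy do, by quite different mechanisms. Here the input is anchoring, and the output that declines is local expansion, probably because of overfixation. An under-expanded centriole laid over a native map has every radius shifted inward. A protein in the wall itself could thus appear to line it, and the assignment would be unsafe.

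Twenty minutes sounds modest, but the optimum for this treatment is only 7–10 minutes. Centrioles are about 15% smaller at 20 minutes, enough to explain this offset, and a third smaller at three hours. Stop at 7–10 minutes and wash immediately, two or three times in PBS. Co-stain tubulin, and verify on about 20 end-on centrioles that its ring expands by the gel factor before positioning the protein.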